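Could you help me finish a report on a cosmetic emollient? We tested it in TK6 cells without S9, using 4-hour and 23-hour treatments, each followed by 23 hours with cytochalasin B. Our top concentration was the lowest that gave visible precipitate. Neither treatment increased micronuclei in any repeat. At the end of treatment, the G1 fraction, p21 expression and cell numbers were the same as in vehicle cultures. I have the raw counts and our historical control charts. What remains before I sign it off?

Micronuclei appear only in cells that have divided, so a negative is most convincing when cells kept dividing during treatment. With compounds that slow the cycle, oestradiol being the example, a day of exposure can miss an effect despite recovery, and a 48-hour treatment is advisable. Your G1 fraction, p21 and cell numbers were unchanged. There is no delay to allow for, and you can complete the report on the normal schedule.

1. Verify the controls for the 27-hour and 46-hour harvests separately. Vehicle values should fit your historical charts, and positive controls should show a clear increase.
2. Check the culture records. Cells should have stayed below one million per mL and grown at their usual rate, with the longer treatment covering about 1.5–2 cycles.
3. Tabulate growth from the cultures that received no cytochalasin B. Take log2(final count/initial count), corrected for any dilution, to obtain doublings. Divide treated by vehicle doublings and multiply by 100.
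4. Explain that solubility set the top concentration. You need not push further into precipitation to reach 50% relative population doubling, but confirm that the deposit did not obscure scoring.
5. For each treatment time, compare micronucleated binucleate cells with the concurrent vehicle, test for a concentration trend, and check the values against historical limits. Show the repeats individually.
6. Attach the cell cycle and p21 measurements, because they support your choice of timing.

If the controls are valid and the statistics confirm your reading, sign it off as negative for micronucleus induction under these conditions. Specify that the finding applies without metabolic activation, since these cultures do not address metabolites that S9 might generate.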